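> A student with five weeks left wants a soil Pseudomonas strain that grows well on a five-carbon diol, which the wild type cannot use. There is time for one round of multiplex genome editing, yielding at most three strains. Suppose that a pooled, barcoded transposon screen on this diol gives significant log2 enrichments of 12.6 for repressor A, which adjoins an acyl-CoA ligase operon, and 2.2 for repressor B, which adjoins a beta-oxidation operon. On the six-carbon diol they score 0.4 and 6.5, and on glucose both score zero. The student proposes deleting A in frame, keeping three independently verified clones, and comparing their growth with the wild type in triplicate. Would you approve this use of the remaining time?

A score of 12.6 is roughly a six-thousandfold enrichment, so A is the natural choice. But would we see that number even if deleting A gave a disappointing strain?

A general fitness advantage seems unlikely, because both genes score zero on glucose. A lucky secondary mutation could inflate one barcode, though it would hardly explain a gene-level result supported by several insertions. The transposon might drive the neighbouring operon in a way that a clean deletion would not, but removing a true repressor should also raise its expression. None of these puts me off deleting A.

What bothers me is the reference. The wild type cannot use this diol, so most of the pool stands still, and even a slow grower can become enormously enriched given enough time. The score shows that losing A permits growth in that pool. It does not show that the growth is good, and each mutant tests only one disruption.

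Now look at B. Its 2.2 seems trivial beside 12.6, but it is significant, and its 6.5 on the six-carbon diol suggests that its operon handles related molecules. A plausible reading is that losing A opens the activation step, supplying an acyl-CoA, while losing B speeds the breakdown that follows. B alone would then help little on the five-carbon diol, because little substrate gets through, yet could matter greatly once A is gone. I am inferring this from the neighbouring operons, and the screen contains no double mutants to test it.

Three clones of the A deletion would agree nicely whether they grew well or poorly. If they grew poorly, the only editing round would be spent. Since the editing is multiplex, including B costs little, and retaining the single deletion covers the risk that the double is burdened.

So I would not approve it as written. Make the A deletion, the B deletion and the double, and compare their growth with the wild type in triplicate. I expect the double to grow best, with moderate confidence, and I am much surer that it deserves a slot.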